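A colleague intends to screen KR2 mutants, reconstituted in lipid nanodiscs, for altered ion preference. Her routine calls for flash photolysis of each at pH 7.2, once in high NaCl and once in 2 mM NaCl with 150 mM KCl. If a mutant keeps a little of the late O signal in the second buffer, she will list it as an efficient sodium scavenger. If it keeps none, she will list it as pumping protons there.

Swapping NaCl for KCl is the customary control, but it treats potassium as a bystander, and both of her categories depend on the small signal left afterwards. Wild-type KR2 in detergent, at pH 7.2 and 1 mM sodium, shows very little O until 110 mM KCl is added, when a small signal emerges. That behaviour is not established for mutants, nanodiscs or her salt concentrations, and labs' findings are mixed. She should therefore regard potassium as a possible substrate and check each preparation.

Every mutant needs an additional recording in 2 mM NaCl at pH 7.2 with no potassium, using the same protein concentration and flash energy. Comparing this with the KCl trace shows how much of the supposed scavenging signal depends on the added salt.

The proton category should go, because an absent O identifies no ion. For transport, she can put promising mutations into membrane-targeted eKR2 and use whole-cell voltage clamp, replacing intracellular sodium with the non-transported cation N-methyl-D-glucamine.

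I recommend running the screen with the extra buffer and assigning ion preference from the currents.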